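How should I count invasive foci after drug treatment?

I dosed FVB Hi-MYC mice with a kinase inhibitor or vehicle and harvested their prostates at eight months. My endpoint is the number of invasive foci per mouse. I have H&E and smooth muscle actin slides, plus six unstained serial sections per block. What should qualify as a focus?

The usual first move is to count glands with missing muscle and alarming nuclei. Both cues mislead here. Cribriform lesions often lose nearly all their actin while remaining in situ with basal cells, and the microinvasion they produce looks blander than prostatic intraepithelial neoplasia.

Spend your spare sections on keratin 5 or p63, checking that benign glands stain. A focus qualifies as unequivocal carcinoma when it infiltrates stroma or fat and shows no basal cells at two levels. List small buds entering stroma separately as apparent microinvasion, with their basal status, however modest their nucleoli.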